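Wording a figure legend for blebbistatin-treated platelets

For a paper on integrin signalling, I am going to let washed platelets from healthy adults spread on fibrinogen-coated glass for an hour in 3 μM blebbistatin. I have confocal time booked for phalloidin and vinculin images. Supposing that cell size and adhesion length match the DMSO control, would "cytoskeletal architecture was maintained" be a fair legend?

No, because that dose changes the architecture at a scale your confocal misses. Human platelets on fibrinogen keep their normal appearance and nearly the same adhesion length, while actin intensity per bundle width falls, myosin IIA clusters dim, and vinculin nanoclusters grow larger with fewer localizations in each.

Prepare DMSO and treated coverslips from the same donors and stain them side by side, as labelling affects the numbers. Then make three super-resolution comparisons between the groups:

1. Image Star635P-phalloidin by τSTED with 20 nm pixels. Take profiles straight across bundles and divide the summed intensity by width.
2. Image myosin IIA labelled with Alexa Fluor 594 the same way, threshold its clusters and take their median intensity.
3. Image Alexa Fluor 647-labelled vinculin by STORM. Apply DBSCAN within adhesions, initially with a 17 nm radius and a 15-point minimum, for cluster area and localization density.

If your confocal values match, write "spread area and adhesion length were similar to vehicle", and add a panel with these three measurements to describe the architecture.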